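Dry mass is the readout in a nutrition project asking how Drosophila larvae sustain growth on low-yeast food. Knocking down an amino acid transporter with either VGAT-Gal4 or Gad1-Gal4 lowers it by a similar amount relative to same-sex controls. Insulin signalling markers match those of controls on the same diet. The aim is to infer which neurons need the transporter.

Each deficit reflects every cell targeted. The common lines cover different, partly GABA-positive larval populations, with growth-regulating insulin-producing cells (IPCs) in VGAT-Gal4 only.

Assuming additivity, the VGAT deficit is V = I + R, where I comes from IPCs and R from the rest. The Gad1 deficit can equal V even when R is zero, so equality cannot establish shared neurons. Normal insulin markers do not establish I = 0 either.

Therefore, estimate I using Ilp2-Gal4, and R using VGAT-Gal4 with Ilp2-LexA and LexAop-Gal80. Validate this untried subtraction by confirming reporter loss in IPCs.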